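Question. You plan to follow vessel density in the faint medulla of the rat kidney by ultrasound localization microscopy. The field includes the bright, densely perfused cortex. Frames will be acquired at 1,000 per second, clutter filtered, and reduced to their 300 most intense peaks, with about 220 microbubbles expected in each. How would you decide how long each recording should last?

Model answer. Candidates are discarded on strength alone, before anything tests whether they are real. Such a rule concentrates its errors among weak true cases. In genome modelling, for example, dropping rare contacts between chromosomes misplaces the chromosomes, although their internal folding still looks reasonable.

Here the cortex could look excellent while its bubbles, along with clutter and noise, displace medullary ones. A medullary map that stopped growing might then be mistaken for a complete one.

In the eye, a cap above the expected count can erase a faint layer. In kidney this is a suspicion, so I would first reprocess a pilot with only the cap removed. Coherent new vessels, exceeding the background in a representative avascular region, would confirm it. Because uncapping also admits false localizations, I would then register frames, filter residual tissue signal and subtract background noise before localizing, keeping tracks of at least 10 frames. I would set the duration by where medullary density levels off in that reconstruction.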